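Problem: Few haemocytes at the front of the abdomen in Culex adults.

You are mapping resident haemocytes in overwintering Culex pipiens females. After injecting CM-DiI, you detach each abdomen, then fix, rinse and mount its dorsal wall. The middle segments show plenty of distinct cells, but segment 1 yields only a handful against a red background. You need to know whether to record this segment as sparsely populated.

Such counts arise when dissection tears the neighbouring flight muscle. Damaged fibres take up CM-DiI, and their glow conceals haemocytes in the thorax and first abdominal segment. Do not rely on fixing or rinsing to prevent this.

Label fresh females, chill them and leave them uncut. Secure each one back upwards, wings aside, without squeezing the thorax. Promptly count through the dorsal cuticle within set boundaries, and dissect only afterwards. To gauge the loss in your species, recount those same females after dissection and subtract that figure from the intact count.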